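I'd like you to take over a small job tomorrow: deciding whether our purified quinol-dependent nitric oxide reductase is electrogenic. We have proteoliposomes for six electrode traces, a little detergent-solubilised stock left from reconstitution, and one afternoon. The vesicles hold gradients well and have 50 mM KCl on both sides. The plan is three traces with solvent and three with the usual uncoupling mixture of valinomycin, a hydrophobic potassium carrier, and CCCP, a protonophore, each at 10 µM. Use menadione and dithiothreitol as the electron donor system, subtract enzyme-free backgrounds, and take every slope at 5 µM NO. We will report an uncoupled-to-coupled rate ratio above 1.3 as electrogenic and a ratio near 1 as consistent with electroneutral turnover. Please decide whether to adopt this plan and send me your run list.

Your ratio depends on voltage building quickly enough to slow the enzyme. A 100 nm vesicle needs only about 200 charges to reach 100 mV, which takes seconds at tens of turnovers per second. It also holds roughly 15,000 potassium ions, and CCCP lets protons compensate for their movement. Neither slow charging nor potassium exhaustion looks troublesome. Reading at 5 µM NO matches any substrate inhibition, and your blanks cover chemical NO consumption.

The harder question is whether the uncouplers change only the gradient. Assuming around 100 µM lipid, 10 µM of a strongly partitioning compound approaches one molecule per ten lipids. Your enzyme takes its reduced menadione from that same membrane, through a hydrophobic site, and quinol sites are often vulnerable to lipophilic compounds. Direct inhibition is therefore a real risk, though I cannot say it occurs here. A twofold release from voltage multiplied by 50% inhibition gives exactly 1, so an electrogenic enzyme would look electroneutral in all three replicates. Enzyme-free blanks would miss this entirely.

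The leftover stock can separate these effects, because solubilised enzyme cannot sustain a gradient. Micelles are an imperfect substitute for bilayers, but I am fairly confident they would reveal a large effect. I will adopt the plan with that comparison made before any vesicles are spent.

I will start with the enzyme-free backgrounds, then run four traces on solubilised enzyme in the order solvent, mixture, mixture, solvent, using the same donors, minimal detergent and slopes at 5 µM NO. If the rates agree within about 10%, I will keep your doses. Otherwise, I will repeat the comparison and backgrounds with 0.1 µM valinomycin and 1 µM CCCP, which should ordinarily still uncouple. The six vesicle traces will follow as three alternating pairs, using the mixture that passed.

You will get a verdict of electrogenic for a reproducible ratio above 1.3, and consistent with electroneutral for a ratio near 1 only if the solubilised enzyme was unaffected. If neither mixture passes, I will save the vesicles and report the question as unresolved.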